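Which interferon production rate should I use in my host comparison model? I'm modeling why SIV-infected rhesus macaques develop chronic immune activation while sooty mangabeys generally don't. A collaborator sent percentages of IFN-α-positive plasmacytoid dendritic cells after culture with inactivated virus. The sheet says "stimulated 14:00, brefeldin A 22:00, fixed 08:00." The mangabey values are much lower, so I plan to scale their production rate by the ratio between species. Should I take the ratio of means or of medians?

Neither ratio gives you a production rate. Those cells began retaining cytokine eight hours after stimulation, and whatever they released earlier is invisible to the stain. Induction is already strong at two hours in both hosts, then subsides in mangabeys while persisting in macaques. Your scaling would encode early shutdown as feeble activation, which could change the model's explanation of chronic activation.

Give each species separate parameters for size and duration, and request two measurements.

For the responding fraction, ask for a repeat with 10 µg/mL brefeldin A at 16:00, two hours after the virus, keeping the 08:00 harvest. Expect very roughly two fifths of mangabey pDCs and two thirds of macaque pDCs, with wide individual variation.

For the response's shape, ask for IFN-α mRNA from unblocked cultures at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression with virus divided by that without. Bulk mRNA constrains timing, but it isn't a per-cell secretion rate.

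Don't rescue the old numbers with a correction factor, because other things may contribute. In particular, ask how long the blood waited. A few hours may sharply reduce mangabey responses, although that is weakly supported and worth checking on a split draw.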